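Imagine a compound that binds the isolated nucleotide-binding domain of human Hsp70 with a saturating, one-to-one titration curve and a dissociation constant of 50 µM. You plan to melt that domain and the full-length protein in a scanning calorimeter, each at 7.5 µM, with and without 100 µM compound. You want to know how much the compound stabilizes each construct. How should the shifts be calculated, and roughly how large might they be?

At the melting temperature, folded and unfolded protein are equally abundant. A ligand that binds only the folded form favors it by a free energy of RT ln(1 + [L]/Kd), where [L] is the free ligand concentration. Near the ligand-free midpoint T₀, heating removes about ΔH/T₀ of stability per kelvin, where ΔH is the unfolding enthalpy. Balancing these for a two-state transition gives

ΔTm ≈ (RT₀²/ΔH) ln(1 + [L]/Kd).

With illustrative values of 320 K and 500 kJ/mol, and [L]/Kd near 2, the shift is about 2°C.

Running this argument backward to locate an unknown site is unsafe, because the detergent CHAPS can give Hsp70 a similarly small shift that disappears on truncation. Labs' results differ, so such mapping calls for checking concentration-matched detergent on each construct. Here, however, stoichiometric binding to the isolated domain has already placed the site, and only the stabilization is unknown.

Melt each construct in triplicate with compound and with matched vehicle, and report ΔTm as the mean with compound minus that construct's vehicle mean.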